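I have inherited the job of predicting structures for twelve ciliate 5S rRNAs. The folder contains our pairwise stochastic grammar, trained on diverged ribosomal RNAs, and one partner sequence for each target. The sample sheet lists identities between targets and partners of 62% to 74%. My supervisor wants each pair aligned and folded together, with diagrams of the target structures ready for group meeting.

The partners are 62–74% identical to their targets, comfortably within the range where joint folding usually helps. I would worry if they were exact copies, because a grammar trained this way can apparently mistake uniform conservation for pairing, adding false pairs without recovering more true ones. These sequences have real differences, so conservation and covariation can both be informative. I have no reason to replace the partners or fall back on single-sequence folding. I will run the pairwise grammar as requested and draw the twelve target structures.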